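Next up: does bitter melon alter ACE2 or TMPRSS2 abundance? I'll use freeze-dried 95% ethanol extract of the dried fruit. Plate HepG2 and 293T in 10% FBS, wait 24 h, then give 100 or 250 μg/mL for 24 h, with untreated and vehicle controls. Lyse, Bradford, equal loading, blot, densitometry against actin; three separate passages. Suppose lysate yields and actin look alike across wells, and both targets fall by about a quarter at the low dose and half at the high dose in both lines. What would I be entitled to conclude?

A blot loaded by equal protein and normalised to actin measures how much of each target is present relative to the rest of the cell's protein. The vehicle control accounts for the solvent, and separate passages show whether the change is reproducible.

At 250 μg/mL of crude extract, I should consider whether the cells are simply dying. Equal loading could conceal cell loss, but the lysate yields are measured before that adjustment. Substantial killing or detachment over 24 h should reduce the protein recovered per well, and extensive degradation would be likely to affect actin. Both look alike across wells. Mild stress remains possible, but gross toxicity is a poor explanation for losing half of each target, especially with a decrease already present at the lower dose.

Provided the three passages agree, I can conclude that 24 h of treatment with this bitter melon extract lowers ACE2 and TMPRSS2 protein abundance in HepG2 and 293T cells in a dose-dependent manner. The reduction is about 25% at 100 μg/mL and 50% at 250 μg/mL relative to vehicle, without evident loss of cell material. I will report the actin-normalised values with their spread across passages, alongside the lysate yields. This is a finding about protein abundance in cultured cells, and whether it arises from reduced synthesis or faster removal is a question for the next experiment.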